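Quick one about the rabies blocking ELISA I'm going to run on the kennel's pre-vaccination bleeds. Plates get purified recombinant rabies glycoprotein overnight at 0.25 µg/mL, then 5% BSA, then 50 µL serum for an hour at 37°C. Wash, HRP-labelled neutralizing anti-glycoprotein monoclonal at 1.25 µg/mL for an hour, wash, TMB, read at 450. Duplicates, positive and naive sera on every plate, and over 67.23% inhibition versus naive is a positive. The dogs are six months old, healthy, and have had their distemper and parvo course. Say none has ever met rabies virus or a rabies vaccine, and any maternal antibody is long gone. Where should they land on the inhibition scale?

The reagent most likely to have a second effect is the BSA. Distemper and parvo vaccines can carry residual bovine proteins, so some of your dogs may have antibodies that bind the blocked surface. That would give false positives with an anti-dog conjugate, but your signal comes only from the labelled monoclonal. Antibody on neighbouring BSA would have to obstruct about two thirds of its binding to cross your cutoff, and incidental crowding is unlikely to approach that. The vaccine viruses themselves should not induce antibodies to the rabies epitope.

Serum could also interfere through haemoglobin's peroxidase activity, enzyme inhibitors or antibodies that bind mouse immunoglobulin. However, you wash it away before adding the conjugate, and the naive reference accounts for most ordinary serum effects. The plastic, coating, incubation and TMB treat samples and reference alike.

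Your dogs should therefore cluster around 0% inhibition, with absorbances close to the naive control. As a rough estimate, expect scatter of 10 to 20 percentage points either way, including some negative values. They should fall well below 67.23% and read as negative.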